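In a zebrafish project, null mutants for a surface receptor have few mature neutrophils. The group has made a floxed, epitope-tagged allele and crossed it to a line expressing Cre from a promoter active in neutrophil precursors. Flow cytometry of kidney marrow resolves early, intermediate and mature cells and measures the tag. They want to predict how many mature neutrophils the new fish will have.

Begin with one precursor. It makes receptor until Cre has excised both gene copies and the remaining transcripts have decayed. Its stock then halves with each effective half-life, so it still holds a quarter after two. Meanwhile, it continues to mature.

Any stage therefore contains a deleted fraction, d, and an undeleted fraction, 1 − d. Measure d with an allele reporter or by genotyping sorted single cells. Fluorescence is background plus a signal proportional to receptor, so deleted cells retain:

r = (deleted intensity − background) / (same-stage control intensity − background).

If undeleted cells express normally, average receptor relative to controls is:

R = (1 − d) + d × r.

R approaches zero only when d is near one and r is near zero. The onset of the promoter guarantees neither, which is why simply copying the null phenotype can greatly overstate the effect.

Measure both quantities at each stage, since they depend on the driver, allele and protein. Predict null-like counts only if both conditions hold before the receptor is required. Otherwise, normal counts are compatible with an essential gene.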